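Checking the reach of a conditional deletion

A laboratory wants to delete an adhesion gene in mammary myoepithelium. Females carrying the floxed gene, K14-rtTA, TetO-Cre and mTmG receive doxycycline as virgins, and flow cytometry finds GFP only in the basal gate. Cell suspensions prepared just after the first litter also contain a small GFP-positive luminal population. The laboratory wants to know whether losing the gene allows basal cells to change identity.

The leading explanation is driver leak. K14-rtTA/TetO-Cre can recombine the reporter in luminal cells during pregnancy without doxycycline. The virgin profile cannot reveal an event that happens later, and negative K14 staining cannot exclude it, because brief Cre expression leaves a permanent mark.

Prepare glands from never-induced females of the same genotype, parity and day of lactation, using identical digestion and gates. For each mouse, divide GFP-positive luminal singlets by all luminal singlets. Subtract the never-induced mean from the induced mean, and calculate a confidence interval with mice as replicates. Without an excess, the data give no support to a change of identity.

Dissociation destroys spatial information, so section one gland from each animal and record clone density and size. Small luminal clones lacking green basal neighbors favor recombination within the luminal lineage.

An excess deserves further testing, since perturbed basal cells can convert, but it could also descend from rare luminal cells labeled during dosing. Evidence for the leak is only qualitative, so each colony needs its own background measurement.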